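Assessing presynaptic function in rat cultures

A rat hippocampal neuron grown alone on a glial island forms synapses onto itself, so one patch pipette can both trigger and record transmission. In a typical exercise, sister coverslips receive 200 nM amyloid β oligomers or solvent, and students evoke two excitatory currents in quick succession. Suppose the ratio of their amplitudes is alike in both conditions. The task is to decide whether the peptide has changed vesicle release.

Image release with pHluorin or FM1-43 in both conditions before deciding, and let that result weigh most. Matching ratios leave the question open, since oligomers can raise release at lower doses and suppress it at higher ones. An unreplicated hypothesis holds that AMPA receptors already desensitized at rest obscure the rise. Whether desensitization normally depresses the ratio is itself contested, so examine your own cultures. For corroboration, block it with 100 µM cyclothiazide in both conditions, and determine the drug's own action using coverslips recorded on the same schedule without it.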